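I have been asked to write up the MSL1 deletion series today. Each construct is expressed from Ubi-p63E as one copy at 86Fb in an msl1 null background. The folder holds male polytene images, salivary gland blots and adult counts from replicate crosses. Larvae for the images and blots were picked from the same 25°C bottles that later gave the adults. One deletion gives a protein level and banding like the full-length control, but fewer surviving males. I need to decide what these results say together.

Can I treat the stained larvae and the counted flies as having the same transgene dosage? That becomes doubtful when larvae are grown at 18°C for better spreads while the viability crosses stay at 25°C. Ubi-p63E can give more protein in the cold, unlike GAL4/UAS. The evidence covers only co-expressed MSL1 and MSL2 at this site, but such an excess could make a poor binder look normal.

Here, everything came out of the same bottles at 25°C. There is no temperature difference to shift the dose between assays, and copy number and insertion site match too. I can combine the data as usual, with no extra rearing.

For each cross, I will divide the number of rescued males by the number of sisters of the corresponding genotype, then compare each deletion with the full-length control across replicates. I will score the spreads blind and put the blots beside them. If the survival difference holds, I will write that this deletion impairs rescue without a detectable change in abundance or polytene localization.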